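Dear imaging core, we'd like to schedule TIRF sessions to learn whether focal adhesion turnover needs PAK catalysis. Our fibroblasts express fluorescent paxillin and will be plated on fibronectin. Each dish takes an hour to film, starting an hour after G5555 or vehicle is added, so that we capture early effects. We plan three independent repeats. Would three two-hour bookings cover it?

The hours depend on what a drug-versus-vehicle difference can mean when the drug's target stays in the cell. A disabled enzyme may remain docked on its partners and keep them signalling. This needs no new gene expression, so even an early effect can come from an added activity.

In fibroblasts, inhibited PAK probably collects as a scaffold, and it can quickly set off PI3K-dependent actin waves and one broad lamellipodium. Adhesions under such an edge could change their lifetimes, and your films would attribute that to missing phosphorylation. We don't know that adhesions respond this way, and the PI3K effect isn't consistent between laboratories.

Before assigning a defect to catalysis, you need to see whether it persists with PI3K inhibited. Please book a short fixed-cell session first, to measure spreading and count cortactin rings in at least 100 cells per replicate, with and without drug. Blot matching dishes for phospho-AKT and total AKT.

Then reserve three four-hour sessions, plus changeover time, even if phospho-AKT drops. Each should include vehicle, G5555, 10 µM LY294002 and the combination, with additions staggered to keep the one-hour pretreatment. Prepare spare dishes to confirm that the combination removes any excess signalling and leaves PAK inhibited. As long as adhesions still turn over in LY294002 alone, use that dish as the reference for the combination.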